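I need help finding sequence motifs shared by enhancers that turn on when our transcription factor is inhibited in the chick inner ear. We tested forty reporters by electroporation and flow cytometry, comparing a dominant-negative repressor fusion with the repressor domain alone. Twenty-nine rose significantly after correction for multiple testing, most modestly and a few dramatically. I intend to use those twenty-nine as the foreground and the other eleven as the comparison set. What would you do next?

Settle the foreground before searching it. The fusion may raise reporters broadly, so your twenty-nine could include many enhancers with no specific response. They would dilute a real motif or favor motifs that merely mark active enhancers. Neither multiple-testing correction nor an enhancerless control fixes this.

Retest the candidates alongside one or more enhancers from an unrelated inner ear cell type, in the same backbone. These references need countable signal, and neither they nor their cell type should be specifically controlled by your factor. Use both effectors and about four biological replicates in each of two experiments.

Compute F, the mean percentage of electroporated cells that are positive with the fusion divided by that with the repressor alone. Then compute S = F(candidate) / F(reference). Admit only significant risers whose multiplicity-adjusted interval for S lies above 1 in both experiments.

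Search that set against active enhancers that did not exceed the reference, remembering that some may hide weak responses. If few qualify, treat any motif as tentative, and test it by mutation before proposing direct regulation.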